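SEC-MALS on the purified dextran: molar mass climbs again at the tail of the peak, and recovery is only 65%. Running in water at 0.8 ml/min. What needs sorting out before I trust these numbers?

Fix the eluent and recovery first. The upturn and missing 35% together suggest that large chains or aggregates are sticking and eluting late, so the averages may not represent your sample.

1. Switch to 0.1 M sodium nitrate, filtered at 0.1 µm, to screen charge interactions. Equilibrate overnight and dissolve the sample in that eluent.
2. Check the recovery calculation. Use a dn/dc of about 0.147 ml/g, verify the injection volume, and correct for moisture, often 5 to 10%, and residual salt.
3. Run a dextran or pullulan standard, aiming for over 90% recovery. Poor recovery there implicates the system. Use a small, narrow standard to set normalisation, detector delay and band broadening.
4. Locate the loss. Dissolve overnight at 1 to 2 mg/ml, filter at 0.45 µm, and compare total carbohydrate before and after filtering. Then compare RI areas with and without the column. If the column retains material, try 10 to 20% methanol, if compatible, or another packing.
5. Repeat at 0.3 to 0.4 ml/min. An upturn that persists with good recovery suggests branched chains anchoring in the pores, which calls for larger pores or field-flow fractionation.

Check the baselines too, since molar mass is unreliable where the RI signal approaches zero. I'd trust the numbers once recovery exceeds 90% and Mw holds within about 5% at half the load and flow.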